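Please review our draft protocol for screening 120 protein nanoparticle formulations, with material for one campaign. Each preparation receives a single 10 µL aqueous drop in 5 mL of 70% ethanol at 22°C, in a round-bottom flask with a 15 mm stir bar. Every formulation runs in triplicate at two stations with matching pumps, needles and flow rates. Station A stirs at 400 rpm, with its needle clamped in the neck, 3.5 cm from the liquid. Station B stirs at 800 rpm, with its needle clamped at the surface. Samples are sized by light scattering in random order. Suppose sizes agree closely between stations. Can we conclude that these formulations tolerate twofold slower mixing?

I need the stations to differ about twofold in how quickly the protein meets ethanol while particles are forming. The stir rates differ twofold, but does the mixing?

Matching pumps, needles and flow rates remove most delivery differences, and random sizing order handles instrument drift. Triplicates across 120 formulations should expose any appreciable systematic shift. Adding 10 µL to 5 mL barely changes the solvent, so final composition doesn't worry me either.

That leaves needle height. At A, the drop falls 3.5 cm, and the square root of 2gh gives an arrival speed of about 0.8 m/s. The tip of a 15 mm bar moves at about 0.31 m/s at 400 rpm and 0.63 m/s at 800 rpm. So the drop at the supposedly slow station arrives faster than either bar moves, whereas at B it enters with almost no falling speed.

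Could the impact be over too soon to matter? The drop is about 2.7 mm across and travels its own diameter in roughly 3 ms, against 75 ms for one turn of the faster bar. The resulting cavity and vortex should stretch it through the ethanol during the early contact when protein desolvates. With only one drop, all the material experiences this, and there is no prolonged addition for stirring to dominate. Surface tension gradients will also drive mixing at both stations, which further weakens the link to rpm.

I can't get exact mixing times from these estimates, but A could quite plausibly mix as fast as B. Formulations that are sensitive to mixing would then agree in every replicate, and the only campaign would be spent calling them robust.

I wouldn't draw the conclusion from this design. Before starting, I would clamp both needles at the liquid surface, setting each with its stirrer running. Agreement would then support tolerance of halving the stir rate in this geometry, which is how I would word the claim.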